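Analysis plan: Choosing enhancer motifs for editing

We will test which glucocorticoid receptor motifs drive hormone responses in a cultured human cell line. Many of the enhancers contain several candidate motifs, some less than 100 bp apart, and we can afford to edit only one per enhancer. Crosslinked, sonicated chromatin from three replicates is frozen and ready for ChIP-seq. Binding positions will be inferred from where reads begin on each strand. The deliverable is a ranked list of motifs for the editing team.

A misplaced summit could send an edit to the wrong motif, so the ranking depends first on library chemistry. We will ligate adapters to the sonicated ends. We will not use on-bead tagmentation, which scatters both strands' 5′ ends to both sides of a site and can enrich longer fragments, worsening resolution.

After confirming short shearing, we will immunoprecipitate, elute, reverse crosslinks, purify, end-repair, A-tail, ligate and index. Cleanup will retain short inserts, and sequencing will be paired-end.

We will inspect strand profiles at strong, isolated motifs over 200 bp and 2 kb, expecting a forward lobe on the left and a reverse lobe on the right. With their separation d, we will move each strand's ends inward by d/2, smooth, and call summits.

Summit-to-motif distances at isolated sites, together with replicate agreement, will set the assignment tolerance. Motifs that are the sole candidate within tolerance of a summit will be ranked by enrichment. Candidates closer together than the tolerance will be marked unresolved and held for a finer method such as ChIP-exo.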